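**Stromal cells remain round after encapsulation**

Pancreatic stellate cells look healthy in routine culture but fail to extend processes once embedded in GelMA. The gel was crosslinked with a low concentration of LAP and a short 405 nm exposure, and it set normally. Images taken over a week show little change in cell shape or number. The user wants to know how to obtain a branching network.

Incubate the next batch in 5 mM N-acetylcysteine, from a neutralized stock, for two hours at 37 °C just before harvest. Wash three times with PBS, then embed and crosslink promptly. Even mild LAP photocuring can kill these cells, probably through radicals, so waiting longer is unlikely to help. Preloading protects them, whereas antioxidant in the mixture can impair setting. Expect networks within a week, with some death remaining. Confirm the benefit in your formulation by live/dead staining treated and untreated cells, and never call round cells quiescent without checking viability.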